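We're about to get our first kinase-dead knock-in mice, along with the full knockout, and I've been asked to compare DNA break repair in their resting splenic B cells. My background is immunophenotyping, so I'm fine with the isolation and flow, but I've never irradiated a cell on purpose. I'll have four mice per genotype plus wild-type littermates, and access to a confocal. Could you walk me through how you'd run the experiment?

I'd run neutral comets on all three genotypes to measure breaks, alongside a γH2AX time course by flow and confocal. γH2AX and 53BP1 share a signaling pathway, and could fade in one mutant while its breaks persist, reversing your ranking.

Isolate untouched B cells by CD43 depletion and rest them for an hour at 37°C in complete RPMI, at 1 to 2 million/mL. Process one mouse per genotype on each of four days.

Arrange irradiator training and practise on a spare wild-type spleen first. Give 2 Gy on ice, return the cells to 37°C, and sample at 0.5, 2, 6 and 24 hours, with time-matched shams. Include wild-type cells with a DNA-PK inhibitor, such as 2 to 5 µM NU7441 throughout, as a repair-defective control.

Add fixable viability dye, fix in 4% paraformaldehyde for 10 minutes, and split. For flow, permeabilize with cold methanol and stain for γH2AX and cleaved caspase-3. For imaging, cytospin, permeabilize with 0.2% Triton, and stain for γH2AX and 53BP1. Score 100 nuclei per sample blind from z-stacks, treating each mouse as one replicate.

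For comets, give about 20 Gy and embed unfixed cells at 0, 2 and 6 hours, staining some in parallel.

The main practical trap is apoptosis, which resting B cells undergo readily and which gives intense γH2AX. Exclude caspase-positive cells and pan-nuclear staining, score apoptotic comets separately, and expect heavy losses by 24 hours.

For γH2AX, compare both the 30-minute peak and the fraction remaining. Even if the peaks match, rank repair by residual tail moment above sham, bearing in mind that comets miss low-level damage. The mutants may differ, since a dead enzyme can obstruct backup repair.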